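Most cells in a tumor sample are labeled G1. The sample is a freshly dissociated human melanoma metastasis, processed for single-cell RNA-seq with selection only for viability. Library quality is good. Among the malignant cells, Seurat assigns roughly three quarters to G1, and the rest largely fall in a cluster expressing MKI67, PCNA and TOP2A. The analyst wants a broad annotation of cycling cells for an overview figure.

These labels arise when Seurat scores S and G2/M markers and assigns G1 wherever both scores are negative. That fallback can swallow most true S-phase cells in systems unlike the human tumors that supplied the markers, such as mouse embryonic stem cells. This sample is itself a human tumor, so that mismatch is absent, and many of its cells are expected to be outside division. Use the default labels as usual. Mark S and G2/M cells as cycling, and note in the legend that G1 includes resting cells.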